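Can a stain work perfectly and still count the wrong cells? Neuroscientists use NG2 to find dividing precursors of myelin-making cells. Dividing microglia, the brain's immune cells, can carry it too, inflating counts especially after irradiation. In a new setting, a trusted marker may select populations that nobody checked.

**Exercise**

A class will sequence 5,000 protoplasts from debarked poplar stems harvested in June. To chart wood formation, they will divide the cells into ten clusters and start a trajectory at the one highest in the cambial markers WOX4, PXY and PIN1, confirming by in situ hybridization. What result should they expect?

**Solution**

Markers alone define the start, so any population sharing them could be chosen. The three genes correspond to NG2, and ray parenchyma to microglia. Since debarking removes most cambial initials, the winning cluster may be rays, an endpoint, and that lineage would come out reversed. Hybridization could falsely agree, because rays cross the young xylem next to the cambium.

Reports are mixed, so the class should test for this before drawing arrows. They should sequence laser-microdissected rays, vessels and fibers in triplicate, and compare each cluster with them by whole-transcriptome correlation and by shared genes enriched at least twofold (adjusted P below 0.05). Clusters matching on both measures are the endpoints, and origins should be sought among the rest.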